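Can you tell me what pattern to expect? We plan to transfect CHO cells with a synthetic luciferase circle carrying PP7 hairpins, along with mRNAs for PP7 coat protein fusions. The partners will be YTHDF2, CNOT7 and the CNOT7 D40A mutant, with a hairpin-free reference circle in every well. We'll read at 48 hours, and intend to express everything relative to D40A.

Your baseline assumes that removing a protein's catalytic activity removes its effect. A protein held on a target keeps its binding surfaces, however, and can probably use them to call in other repressors, with or without anything of its own to cut.

Both CNOT7 fusions could therefore lower output. If they do so about equally, dividing by the mutant would make wild-type CNOT7 look idle, just as you might expect on a tailless RNA, and could even make YTHDF2 look like an activator.

With MS2 tethering, CNOT7 and DCP1A can each reduce synthetic-circle expression by more than 90%, and D40A still represses. YTHDF2 gives a reduction near 40% on circles produced from plasmids. I suspect that CNOT7 will beat YTHDF2 for you too, but PP7 and CHO cells need their own test.

Add Flag-tagged PP7 coat protein as the baseline, and treat D40A as a test of whether catalysis matters. Include DCP1A if you have room. Start with effector, target and reference at 6:1:1, check that repression disappears without hairpins, and rank the fusions by the output remaining relative to Flag.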